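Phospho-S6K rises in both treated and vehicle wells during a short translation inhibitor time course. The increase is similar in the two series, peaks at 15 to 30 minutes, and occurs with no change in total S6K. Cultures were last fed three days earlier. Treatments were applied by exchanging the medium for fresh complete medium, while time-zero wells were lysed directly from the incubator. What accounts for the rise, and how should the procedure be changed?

The medium change almost certainly accounts for the rise. After three days, the cultures have depleted nutrients and growth factors, so fresh complete medium activates mTORC1, typically with the timing you see. Both series received that stimulus, whereas the time-zero wells did not. Any inhibitor effect could be hidden beneath it.

For the next run:

- Plate cells to reach about 70% confluence, and feed all wells together the evening before.
- Add the inhibitor directly to the existing medium in a small volume, such as 20 µl of a 100x working stock per 2 ml. Match the vehicle and keep DMSO at or below 0.1%.
- Give time-zero wells a mock addition, and compare each treated sample with vehicle at the same time point.
- Use a separate plate for each time point, since repeated cooling and CO2 loss can alter phospho-S6K.

To confirm the explanation, compare untouched wells, vehicle added directly, and fresh medium alone at 20 minutes. Only the fresh medium should give a substantial rise. If an exchange is unavoidable, prepare the treatments in warm conditioned medium from parallel wells.

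Once the vehicle series is flat, the inhibitor may still raise phospho-S6K, because blocking translation can itself activate mTORC1. Pretreating a control well with 20 to 100 nM rapamycin for 30 minutes will show whether that rise requires mTORC1.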